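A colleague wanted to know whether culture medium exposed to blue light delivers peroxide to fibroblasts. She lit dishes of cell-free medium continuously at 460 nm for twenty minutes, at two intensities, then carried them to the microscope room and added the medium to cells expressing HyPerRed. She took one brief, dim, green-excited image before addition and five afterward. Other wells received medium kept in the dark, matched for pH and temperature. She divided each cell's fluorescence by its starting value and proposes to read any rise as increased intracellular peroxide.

A hasty review would predict falling traces and demand a bleaching correction that this experiment does not need. That problem arises when strong blue light falls on HyPerRed itself for minutes. Accumulated bleaching can then outweigh brightening, and peroxide shows only as a smaller decline than that of the insensitive C199S variant. Here, the blue light fell on cell-free medium. The sensor received just six brief, dim exposures, so her ordinary reading is appropriate.

She can finish the analysis as follows.

1. Outline the cells, subtract the background in each image, and take each cell's median red fluorescence. Use the same procedure for every well.
2. Calculate f(t) = F(t)/F(before) for each cell, using the image taken before the medium was added. This removes differences in how much sensor the cells contain.
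3. Plot mean f with its uncertainty for the dark medium and for both illuminated media. The dark medium shows what the addition alone does.
4. Compare each illuminated medium with the dark medium at a time point chosen in advance. A Mann–Whitney test is suitable if a few bright cells skew the values. Repeat with independently prepared medium and cultures, since cells in one well share their treatment.
5. Confirm, as for any use of this sensor, that a known addition of peroxide brightens the cells under these imaging settings. Without that check, a flat trace would be hard to interpret.

If the illuminated medium delivers enough peroxide, she should expect fluorescence to rise above the dark-medium trace. The medium delivering more should give the higher trace, until the sensor nears its ceiling of about twofold brightening. She should report the result as a relative change, because these values do not give concentrations. Her analysis can go ahead as proposed.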